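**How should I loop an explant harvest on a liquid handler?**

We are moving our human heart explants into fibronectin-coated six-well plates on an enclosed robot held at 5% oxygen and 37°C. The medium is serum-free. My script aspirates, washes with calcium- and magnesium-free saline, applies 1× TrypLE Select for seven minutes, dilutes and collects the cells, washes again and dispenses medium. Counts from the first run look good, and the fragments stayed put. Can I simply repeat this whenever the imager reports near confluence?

Add a fibronectin dispense between the last wash and the feed, and run it on every cycle. Use 10 µg/mL in saline, enough to cover the well bottom and fragments, which is roughly 1 mL per well. Hold for 30 minutes at 37°C, aspirate gently and add complete medium. If deck time is tight, feed with medium containing 10 µg/mL fibronectin instead.

Your current loop assumes that the surface survives digestion. Seven minutes of TrypLE appears to be enough to take the coating off, and without serum there may be nothing to replenish it. New cells can then emerge, fail to grip and bunch up around the tissue, so your confluence trigger might never fire. Good first counts cannot reveal this, because those cells grew before any enzyme touched the well.

This advice rests on sparse observations, so validate it on your robot. Divide weighed tissue from several donors among the existing script and the two fibronectin options. Compare viable cells per milligram and the ratio of second to first harvest, and use the imager to confirm outward spreading.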